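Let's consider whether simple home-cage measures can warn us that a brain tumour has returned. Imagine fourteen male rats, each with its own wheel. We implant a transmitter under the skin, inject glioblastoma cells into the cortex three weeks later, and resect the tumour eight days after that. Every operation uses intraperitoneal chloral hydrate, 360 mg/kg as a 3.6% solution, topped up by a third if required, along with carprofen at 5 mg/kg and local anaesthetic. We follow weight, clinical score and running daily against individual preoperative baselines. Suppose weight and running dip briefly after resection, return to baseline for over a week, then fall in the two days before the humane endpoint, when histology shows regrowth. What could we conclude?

We could conclude that falling weight and running flag advanced regrowth, giving about two days' warning of the humane endpoint. We might wonder about the chloral hydrate, since intraperitoneal doses can cause peritonitis or ileus, which would depress both measures. However, that injury is mainly associated with solutions more concentrated than our 3.6%, and we would expect it to show as poor recovery in the days after injection. To explain our result, it would have to stay silent through more than a week of normal weight and running, then emerge just as the tumours became large. Anaesthesia may contribute to the brief postoperative dip, but we can reasonably attribute the late decline to recurrence.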